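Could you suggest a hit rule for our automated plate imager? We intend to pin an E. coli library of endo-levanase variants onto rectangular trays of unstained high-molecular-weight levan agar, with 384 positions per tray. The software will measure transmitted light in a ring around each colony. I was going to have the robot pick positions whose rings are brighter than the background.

Have the software flag darker rings as well as brighter ones. An active clone can cloud levan agar, and your rule would reject it. This is known for spotted BL21(DE3) cultures expressing BT1760 without its signal peptide on roughly 5 MDa levan, where the turbid halo contains oligosaccharides. Concentrated purified enzyme gives a clear centre with a turbid edge, so preserve the radial brightness profile, since averaging could cancel the two signals.

Your variants and pinned format call for a pilot. On trays with and without levan, place enzyme dilutions, buffer, heat-inactivated enzyme, expressing cells and empty-vector cells. Image them over two days. Melt plugs from each type of zone, distant agar and the controls at 100°C, then run silica thin-layer chromatography beside levan and sugar standards.

Use darkening as a signal if it depends on both levan and active enzyme and comes with oligosaccharides. Failing that, screen by reducing-sugar assay. Once the pilot passes, put empty-vector controls on every tray, pick both ring types, and call a variant positive only when its plug shows a ladder that the distant and control plugs lack.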